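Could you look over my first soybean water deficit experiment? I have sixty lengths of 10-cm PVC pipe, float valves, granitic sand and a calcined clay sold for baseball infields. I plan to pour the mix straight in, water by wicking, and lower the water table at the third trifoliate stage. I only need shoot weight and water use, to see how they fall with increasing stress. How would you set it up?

A quick run could give you drought losses measured against controls that were already stunted. Soybean grown against bare PVC in this kind of mix can stay small and shallow-rooted despite plentiful water. Put polyethylene sleeves in all sixty pipes, including any borders, which shade their neighbors less if undersized. The reason for the stunting is unknown and experience is limited to one system. You can check it by comparing shoot weight and root depth in replicated sleeved and unsleeved pipes.

Also grow soybean all the way to maturity in that infield clay beforehand. A clay can move water perfectly well and still bring necrotic spots and early death.

Once it passes, proceed in this order.

1. Combine sand and clay at 60:40 by volume.
2. Cap a lower pipe 40–60 cm tall, cover its inlet with 5 cm of gravel, and fill it with mix. Plumb in a sight tube and a float valve fed by a reservoir.
3. Lay 36-µm nylon mesh on top and join on a 50-cm rooting pipe.
4. Slide in the sleeve with its bottom open, then tap in mix so that it contacts the mesh.
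5. Hold the water 2 cm under the mesh, soak from the top, and wait roughly four days for stable moisture.
6. Sow and keep the pipes capped until emergence, then spread 1 cm of gravel.
7. Once plants are established, lower the water. Expect to lose about a fifth of shoot mass at 10 cm and about half at 30 cm, but pick levels by plotting your own moisture readings against height above the water.
8. Compute water use as reservoir drop times reservoir cross-section, skipping about four days after each adjustment. Verify that moisture profiles hold steady and that losses nearly stop after you cut the shoots.
9. Look at root depth in several controls. If growth is poor, check sleeves and clay first, then surface moisture. The top may hold only about 20% water by volume, so shorter pipes may help.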